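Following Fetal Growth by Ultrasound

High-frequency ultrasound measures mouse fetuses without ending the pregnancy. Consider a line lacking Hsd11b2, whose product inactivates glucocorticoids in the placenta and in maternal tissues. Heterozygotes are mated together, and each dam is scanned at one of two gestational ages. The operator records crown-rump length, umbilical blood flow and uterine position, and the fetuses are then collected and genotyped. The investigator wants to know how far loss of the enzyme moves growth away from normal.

All fetuses scanned in one dam share her hormonal environment, and anything that affects them equally disappears when they are compared. Here the wild types have a heterozygous mother and mutant neighbors, so they may themselves be delayed or malformed. Better image resolution cannot recover that hidden effect.

Scan concurrent wild-type × wild-type pregnancies at both ages, using breeders from the same colony matched for age and parity. Keep the operator blind to the cross. Keep four groups separate: intercross nulls (N), heterozygotes, wild-type littermates (L), and offspring of wild-type parents (W).

The fetal genotype effect is N − L, the shared effect is L − W, and the total departure from normal is their sum, N − W.

Fit each age separately, with cross, genotype, sex and litter size as fixed effects and litter as a random effect. Dams are the replicates between crosses, so set their number from pilot between-litter variance. Littermates suffice only for outcomes on which L and W agree within a narrow confidence interval. Evidence from other lines is limited, so measure that gap in yours.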